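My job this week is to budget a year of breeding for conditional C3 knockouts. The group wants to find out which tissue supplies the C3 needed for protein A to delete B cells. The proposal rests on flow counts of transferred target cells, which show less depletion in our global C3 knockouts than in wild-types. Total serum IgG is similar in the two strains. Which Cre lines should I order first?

Protein A deletes B cells through complexes with host IgG, so these counts reflect each strain's antibodies as well as its complement. Similar totals do not reassure me, because subclasses differ enough to explain the entire gap.

Before ordering anything, I will give both genotypes one batch of polyclonal IgG, then transfer cells and challenge with protein A or vehicle. Within each genotype, depletion is 1 − (treated recovery / mean vehicle recovery). A surviving gap would support the breeding. If it closes, C3 is not required under these conditions, and the proposal needs rethinking.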